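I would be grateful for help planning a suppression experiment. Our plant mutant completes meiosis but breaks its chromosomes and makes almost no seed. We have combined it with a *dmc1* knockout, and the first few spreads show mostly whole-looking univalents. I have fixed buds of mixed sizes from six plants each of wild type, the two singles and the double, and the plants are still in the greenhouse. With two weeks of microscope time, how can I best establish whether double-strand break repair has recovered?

Spend most of those two weeks on anaphase II and early telophase II. Earlier chromosomes can appear sound while carrying breaks, probably because sister cohesion ties the pieces together.

First, find the bud size that gives those stages, and gather at least 50 or so cells per genotype across your plants. Exclude metaphase II from this set, as sisters are still connected then.

Second, note how many fragments and bridges each cell has, so that partial improvement remains visible. Ignore unequal sharing of whole chromosomes.

Third, work out the proportion of fragmented cells per plant at each stage, including metaphase I and anaphase I. Compare the double with both singles. A steeper increase across divisions than in *dmc1* points to concealed damage, and its size has to be measured in your own material.

Finally, count seeds per fruit, taking *dmc1* as the target for full rescue.

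Recovery requires evidence that breaks form, plus late fragmentation close to that of *dmc1*. Widespread late fragments mean that repair remains faulty despite the better first division.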